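At a glance I would blame empty soft-agar wells on bad agar. But a cancer line that spends several days in low serum can almost stop forming colonies, even in agar with full serum. Nobody knows why, and a drug given meanwhile can seem to create an ability the cells already had.

My other reading concerns probiotic E. coli. A strain that blood serum kills after growth in rich broth can multiply in it after growth in minimal medium, again for unknown reasons. Each assay appears to measure a fixed trait while partly measuring upbringing.

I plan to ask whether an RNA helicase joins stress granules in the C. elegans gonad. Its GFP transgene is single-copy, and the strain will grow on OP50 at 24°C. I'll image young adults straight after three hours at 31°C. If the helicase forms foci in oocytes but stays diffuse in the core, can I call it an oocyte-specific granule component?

I too would be inferring a fixed property from one way of raising my material, and a state acquired during growth can persist through the test. My counterpart to low serum or rich broth is the warm incubator. I could declare the helicase excluded from core granules when there were hardly any to join.

So I couldn't make that claim. Worms raised at 24°C seldom form large core granules, although their oocytes still respond. Acclimation is plausible but unproven. I'll raise mine at 20°C from hatching, switching to a knock-in if the transgene silences, and heat them 18–20 hours after mid-L4. I'll co-stain for CGH-1, expecting large core granules in roughly nine animals out of ten, and judge recruitment only where they are present.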